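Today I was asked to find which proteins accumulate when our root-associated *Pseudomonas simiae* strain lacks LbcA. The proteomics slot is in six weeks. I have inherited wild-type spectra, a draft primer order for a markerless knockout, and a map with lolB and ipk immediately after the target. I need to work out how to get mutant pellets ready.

Everything depends on getting a living mutant, and both downstream genes are essential. Even deleting in frame could strip out their promoter or destabilize their RNA. In *P. aeruginosa*, the workable allele here is a forward-facing gentamicin cassette, so I'll redesign around that.

I'll swap in aacC1 with its promoter aimed at lolB, omit terminators, protect lolB's translation signals, and counterselect on gentamicin. The cassette stays in. I'm extrapolating from one strain and an unconfirmed mechanism, so I'll verify the genotype, measure downstream RNA, and submit an lbcA-complemented control too.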